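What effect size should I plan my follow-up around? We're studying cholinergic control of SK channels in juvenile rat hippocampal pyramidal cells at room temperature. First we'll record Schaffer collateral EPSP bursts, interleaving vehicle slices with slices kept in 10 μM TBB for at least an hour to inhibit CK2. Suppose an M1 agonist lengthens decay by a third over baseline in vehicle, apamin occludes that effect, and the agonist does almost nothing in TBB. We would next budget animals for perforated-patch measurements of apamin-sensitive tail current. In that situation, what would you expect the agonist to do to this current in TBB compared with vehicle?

The tempting inference is that M1 inhibits SK through CK2, so TBB should also protect the tail current. CK2 does phosphorylate SK-bound calmodulin and lower its calcium sensitivity. Apamin occlusion would reasonably implicate SK in the vehicle effect, and interleaving makes slice variability a poor explanation for the difference.

But does a flat EPSP response in TBB show that signaling to SK was blocked? Each cell is normalized to a baseline recorded after an hour in the drug. CK2 has many substrates, including NMDA receptors, and TBB inhibits other kinases too. SK shapes these bursts largely by restraining NMDA receptor depolarization. If TBB has already prolonged the decay, or weakened that NMDA component, the agonist could inhibit SK normally and barely change the waveform. Apamin occlusion in vehicle doesn't tell me whether the readout still works in TBB.

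The tail current also samples different conditions. A voltage step activates SK largely near the soma through voltage-gated calcium channels, bypassing the synapse. A large calcium load would tend to obscure a shift in calcium sensitivity, while M1 also activates PKC through phospholipase C, offering a route to suppression that need not involve CK2. So any robust suppression seen in vehicle could well survive TBB.

Nor can I convert a one-third longer decay into a fractional current loss, because the relationship is nonlinear. The size and variance have to come from a few pilot tail recordings. Before committing animals, I would also check whether apamin still prolongs raw EPSP decay in TBB.

My expectation, held with moderate confidence, is that the agonist will reduce the apamin-sensitive current in TBB by roughly as much as in vehicle. I would budget around a between-group difference near zero, with enough animals to exclude a halving of the vehicle suppression.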